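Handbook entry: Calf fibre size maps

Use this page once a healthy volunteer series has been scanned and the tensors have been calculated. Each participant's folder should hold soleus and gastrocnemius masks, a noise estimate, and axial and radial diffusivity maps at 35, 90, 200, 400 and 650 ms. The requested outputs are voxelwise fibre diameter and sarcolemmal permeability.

1. Average radial diffusivity across a large mask at each time. Fit the random permeable barrier model with free diffusivity D0, membrane time τ and membrane density ζ all unconstrained. Averaging suppresses the noise that destabilises single voxels.
2. Divide D0 by mean axial diffusivity above 50 ms. Expect roughly 0.9, but use your own cohort's ratio, since that figure lacks histological confirmation.
3. Fix each participant's D0 at that ratio times their axial mean. This step matters most, because unscaled axial diffusivity is probably too high and makes fibres look thinner and leakier.
4. Bound τ near the regional values, usually 350–750 ms, because τ and ζ trade off. Bounds cannot rescue diameter from a wrong D0.
5. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ of 0.1–3 and independent, data-matched noise. Take the median best match for stability. Diameter is 2√(D0·τ)/ζ.
6. Compare histograms with random parameter draws, since those also look realistic.
7. Label permeability, √(D0/(4τ)), as unsuitable for physiological interpretation, because steps 3 and 4 largely determine it.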